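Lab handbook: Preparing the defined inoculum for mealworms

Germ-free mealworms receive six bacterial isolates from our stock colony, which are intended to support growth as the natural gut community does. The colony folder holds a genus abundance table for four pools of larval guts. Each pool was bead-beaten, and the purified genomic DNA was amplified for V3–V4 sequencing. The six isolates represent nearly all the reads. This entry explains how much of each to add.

1. Confirm the survey's template. RNA-based recipes can oversupply the dominant strain because rRNA per cell varies. Ours used DNA, so use the table as it stands.
2. Divide each member's mean abundance by the sum for all six, so the shares total one.
3. Equalize viable densities in nutrient-free buffer and mix by those shares, because volume then tracks cell number.
4. Check survival and weight against natural-community and germ-free controls in replicate dishes. Results vary between labs, so even a DNA-based recipe needs this routine validation.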